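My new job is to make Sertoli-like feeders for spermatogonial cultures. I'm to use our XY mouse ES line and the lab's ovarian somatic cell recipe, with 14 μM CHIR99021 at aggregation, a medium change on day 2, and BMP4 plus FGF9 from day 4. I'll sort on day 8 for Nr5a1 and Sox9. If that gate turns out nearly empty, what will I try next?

Reading down the recipe, I see a pathway switched on deliberately and nothing that switches it off. I'm trusting fresh medium to do that. But a cell's response can be self-sustaining, and if so, more rinsing or waiting needn't bring it back to neutral.

The pathway is WNT, which promotes ovarian development. It's only a hypothesis that the CHIR99021 effect hangs on, but an almost empty gate is what this recipe gives. Scaling up would mostly buy me more Foxl2-high cells, and omitting CHIR99021 would sacrifice the step that drives Nr5a1.

My next move, then, is to oppose WNT once the early induction is done, and I may as well run that arm from the outset. The day-4 medium will contain 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9, with KSR at the reportedly better 10%. I wouldn't have guessed from embryos that BMP4 could stay, but functional Sertoli-like cells do form in it. I'll wait until day 8, since day 6 is too early, and collect the Nr5a1-high, Sox9-high, PDGFRα-negative fraction.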